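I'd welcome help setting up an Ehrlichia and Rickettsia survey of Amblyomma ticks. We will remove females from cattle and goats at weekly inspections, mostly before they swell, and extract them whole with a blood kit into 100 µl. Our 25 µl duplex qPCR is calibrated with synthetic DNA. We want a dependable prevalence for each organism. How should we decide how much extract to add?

Your calibration describes the reaction in a cleaner liquid than the one you'll test. Whatever else a sample contains can interfere with the readout, increasingly so as you add more. Vaccine testers meet this when a preservative depresses an antibody assay's signal, possibly by damaging reagents, so they put it in their reference too. Your equivalent would be something left over from the tick, which would turn infections into negatives.

I can only suspect this for Amblyomma. With host-collected Ixodes it can happen even before they swell, although the evidence between labs is inconsistent. Individual extracts fail completely, and not necessarily for both targets, so one matched reference or a few good Cq values won't do.

Begin at 2 µl in duplicate. Gather 40–50 negative extracts across both hosts and all feeding stages, spike in both targets, and try 2, 5 and 10 µl beside a spike-only control. Count each target's failures, and choose a volume where both counts are zero.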